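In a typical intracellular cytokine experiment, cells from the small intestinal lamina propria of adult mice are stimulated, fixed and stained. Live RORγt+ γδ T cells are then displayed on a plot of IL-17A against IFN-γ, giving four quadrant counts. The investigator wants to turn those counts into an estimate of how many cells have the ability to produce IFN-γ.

Let S be the IFN-γ-only count, D the double-positive count and N the whole gate. The readout is 100 × (S + D) / N, but capable cells enter S or D only if the culture induces them.

Without priming, both terms are nearly zero. IL-12 and IL-23 raise S similarly, while IL-23 raises D further, perhaps because these Tbet-expressing cells remain type 3 cells bearing its receptor. The conventional choice of IL-12 therefore loses signal mainly through D.

It follows that the culture should begin with mouse IL-23, at 40 ng/mL for 3 hours in complete medium at 37°C. Only afterwards add monensin (GolgiStop, 1 µL/mL), together with PMA (50 ng/mL) and ionomycin (750 ng/mL). Allow 3.5 hours for cytokine to accumulate, wash in cold PBS and stain.

Apply the formula, take away the value for monensin alone, and state both subsets and the stimulus. The size of the gain in D is not firmly established, so estimate it against a parallel aliquot primed with 20 ng/mL IL-12.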